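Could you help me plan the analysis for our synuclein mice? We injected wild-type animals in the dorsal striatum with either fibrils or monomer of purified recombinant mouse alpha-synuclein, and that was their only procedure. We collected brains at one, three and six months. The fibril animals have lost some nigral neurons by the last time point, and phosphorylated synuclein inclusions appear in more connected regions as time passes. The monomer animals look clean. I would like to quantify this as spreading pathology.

Go ahead. Downstream labeling becomes suspect when an AAV-expressed protein kills its own projection, because escaping vector may transduce the target cells. Your mice received only purified protein, so there is no vector to escape and no need for a reporter co-injection.

Count inclusion-bearing neurons blind to group in predefined regions, and compare fibrils with monomer at each time, using the mouse as the unit. Relate the pattern to known connections, and report neuron survival too, since cell death can lower inclusion counts. You can describe the result as spread of seeded pathology.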